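A plant biologist would naturally harvest leaves when introduced genes are most active, at three to five days. But the bioplastic PHB, made in the cytosol, can be undetectable then, probably because it accumulates slowly. With a second gene delivery and a harvest on day thirteen, the same constructs yield measurable polymer.

A retinal biologist might similarly expect morpholinos, which make cells skip an RNA segment, to peak within days, as they do in flat cultures. In mature lab-grown retina, skipping rises for weeks, possibly because entry and RNA replacement are slow. In each field, a borrowed schedule disguises delay as failure.

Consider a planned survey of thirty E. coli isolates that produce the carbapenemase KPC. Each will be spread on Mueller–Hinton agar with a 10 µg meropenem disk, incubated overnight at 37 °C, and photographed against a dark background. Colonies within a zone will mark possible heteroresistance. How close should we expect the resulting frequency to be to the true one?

Overnight incubation is designed around freely growing cells, which correspond to the early gene activity and the flat cultures. A minority growing under antibiotic stress may, like the polymer or the skipping, become detectable only later. The frequency may therefore be too low. These cases share a pattern, though, and no known mechanism, so nothing here calls for repeat dosing.

Among OXA-48-like producers, colonies absent at 20 hours can emerge by 40. Whether KPC producers do this must be checked. Take diameters at 18–20 hours, list clear zones as undetermined, and compare the same plates with their photographs at 40 hours. To assess drug decay, carry a susceptible strain and a disk of 10 µg meropenem plus 5 µg avibactam through the whole incubation. Both zones should remain empty. Report the frequency at each time.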